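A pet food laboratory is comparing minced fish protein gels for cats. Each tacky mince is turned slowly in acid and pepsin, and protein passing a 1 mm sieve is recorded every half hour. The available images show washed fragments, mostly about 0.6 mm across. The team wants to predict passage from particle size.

A sieve retains connected objects. If n similar fragments stick side by side, their areas add, so d = 2√(area/π) grows by √n. Four of these fragments make 1.2 mm, exceeding the aperture. Washing returns n towards one and therefore overpredicts passage.

To preserve n, gently pour out a spare digest and photograph it immediately, undiluted. Measure pieces that move together as one, without watershed splitting, and report the area share above 1 mm. Disperse and reimage afterwards for comparison. This approach is untested, so check chance overlap with a nonsticky gel.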